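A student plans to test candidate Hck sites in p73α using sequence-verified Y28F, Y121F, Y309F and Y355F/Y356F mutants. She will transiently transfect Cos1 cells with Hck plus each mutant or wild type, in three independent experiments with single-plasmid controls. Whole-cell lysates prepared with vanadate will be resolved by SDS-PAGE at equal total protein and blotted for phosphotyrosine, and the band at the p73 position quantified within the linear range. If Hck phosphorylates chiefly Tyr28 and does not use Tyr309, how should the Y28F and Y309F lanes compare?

A phosphotyrosine antibody reports all phosphorylated protein migrating at the p73 position, whatever its identity. Overexpressed Hck phosphorylates endogenous proteins, and some could run there. Hck itself, at about 60 kDa, should resolve below p73α. To hide the loss of Tyr28, background would have to dominate the band, which is unlikely with both kinase and substrate overexpressed. The Hck-only control measures this directly: if p73α were not phosphorylated, adding it would produce no extra band.

The signal also depends on p73α abundance, which equal total protein does not guarantee. A severalfold drop in mutant expression could mimic loss of a major site. Single Tyr-to-Phe changes are conservative and usually have smaller effects, and reprobing for p73 and Hck readily confirms comparable amounts.

The Y28F lane should therefore show a markedly weaker band at the p73 position, approaching the Hck-only background, while Y309F should resemble wild type. Some residual Y28F signal would be compatible with minor sites or comigrating proteins. After background subtraction and normalisation to p73, this pattern would support Tyr28 as the main Hck-dependent site, with no detectable contribution from Tyr309.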